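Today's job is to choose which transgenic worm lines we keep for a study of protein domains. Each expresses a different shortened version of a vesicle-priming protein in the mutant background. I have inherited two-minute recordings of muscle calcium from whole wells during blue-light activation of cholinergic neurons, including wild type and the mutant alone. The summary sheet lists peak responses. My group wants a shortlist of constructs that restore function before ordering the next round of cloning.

I cannot shortlist from peaks. A priming mutant may already peak normally, probably because its muscle compensates, so a useless construct could pass. I need to see which constructs prevent early fading.

I will divide each offset-corrected ΔF trace by its peak and average a late window, provisionally 90–120 seconds, fixed using the controls. Recovery is then (line − mutant)/(wild type − mutant), where one means wild-type endurance. Since this score is unproven, I will check it on fresh controls. I will also flag small or delayed peaks, which can imitate sustained transmission after normalisation.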